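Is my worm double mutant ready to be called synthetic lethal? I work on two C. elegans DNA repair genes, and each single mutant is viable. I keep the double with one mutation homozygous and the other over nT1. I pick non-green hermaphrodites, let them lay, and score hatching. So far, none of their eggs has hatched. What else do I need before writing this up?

Most people would count more eggs, but all those mothers share one stock history. A parental balancer can affect results even in homozygotes that no longer carry it. For example, him-6 combined with mus-81 or slx-1 appears completely lethal from nT1 stocks, yet expect roughly a sixth of eggs to hatch from hT2 stocks. The cause is unknown and the direct evidence is limited, so check your own pair. Rebuild it with a different balancer, preferably over the other locus, and score again. Until then, report zero hatching from that stock, naming nT1 as a possible contributor.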